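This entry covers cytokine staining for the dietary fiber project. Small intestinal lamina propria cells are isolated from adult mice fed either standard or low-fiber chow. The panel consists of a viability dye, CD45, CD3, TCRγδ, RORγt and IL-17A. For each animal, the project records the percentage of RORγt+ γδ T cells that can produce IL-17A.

The standard stimulus is PMA with ionomycin, and its weakness in these cells is that it reveals almost none of their IFN-γ capacity. Measuring that capacity calls for 3 hours of IL-23 beforehand, which brings out IL-17A/IFN-γ double producers better than IL-12 does. This project measures only IL-17A, which needs no priming, so use the standard procedure.

1. Divide each preparation between two wells of complete medium, so that every animal has its own background control.
2. Give one well PMA at 50 ng/mL and ionomycin at 750 ng/mL to trigger cytokine production.
3. Add GolgiStop at 1 µL/mL to both wells and incubate at 37°C for 3.5 hours, so that IL-17A accumulates inside the cells.
4. Wash with cold PBS and apply the viability and surface stains, because dead cells in gut digests bind antibodies nonspecifically.
5. Fix and permeabilize with a transcription factor buffer, since RORγt is nuclear, and stain RORγt and IL-17A.
6. Record the IL-17A+ percentage of live RORγt+ γδ T cells in both wells and their difference. State the stimulus, because the value depends on it.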